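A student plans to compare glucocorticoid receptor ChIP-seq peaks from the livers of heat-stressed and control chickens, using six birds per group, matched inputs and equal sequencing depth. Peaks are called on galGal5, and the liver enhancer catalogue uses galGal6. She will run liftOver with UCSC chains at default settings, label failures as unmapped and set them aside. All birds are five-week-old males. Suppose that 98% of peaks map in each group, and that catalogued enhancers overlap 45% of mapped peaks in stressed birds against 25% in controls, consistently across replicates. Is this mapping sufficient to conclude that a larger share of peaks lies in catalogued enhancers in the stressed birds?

We have a gap of 20 percentage points among mapped peaks, with 2% of peaks missing from each group, so let's see how much the missing ones could move it. Failures need not be random, since they tend to fall in regions rebuilt between assemblies, including GC-rich microchromosome sequence that may well contain enhancers. We therefore take the worst case.

If none of the unmapped stressed peaks lies in an enhancer, the stressed share is 0.98 × 45%, or 44.1%. If every unmapped control peak does, the control share is 0.98 × 25% plus 2%, or 26.5%. We still have a gap of 17.6 points, however biased the failures are.

Could peaks that did map have landed in the wrong place? These are two assemblies of the same reference genome, and the default setting requires 95% of an interval's bases to remap. To erase the remaining gap, we would need errors affecting something like a tenth of all peaks, raising overlap in controls and lowering it in stressed birds. The same chains serve both groups, so that is implausible. Sequence absent from galGal5 could hide some peaks altogether, but the assemblies differ by only a small fraction of the genome, and our claim concerns the peaks that were called.

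We might also worry about sex chromosome dosage, age or sampling. All the birds are males of the same age, inputs and depth are matched, and the difference holds across six replicates per group, so it does not rest on one unusual liver. Gaps in the enhancer catalogue apply to both groups and do not affect a claim about catalogued enhancers.

The mapping is sufficient, and there is no realistic risk that liftOver created this difference. She can set the unmapped peaks aside as planned and conclude that a larger share of peaks lies in catalogued enhancers in the stressed birds.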